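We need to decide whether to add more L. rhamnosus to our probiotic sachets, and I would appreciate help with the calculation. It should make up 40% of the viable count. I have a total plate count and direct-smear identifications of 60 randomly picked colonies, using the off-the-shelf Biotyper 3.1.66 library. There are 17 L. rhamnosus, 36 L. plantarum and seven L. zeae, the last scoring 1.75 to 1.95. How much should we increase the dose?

Test the seven L. zeae colonies with an L. rhamnosus PCR before changing the recipe. At those scores, with your preparation and library, they most likely belong to the species you think is short. L. rhamnosus can be miscalled despite its many reference spectra, so tallying the printed names can undercount it.

Use primers known to exclude L. zeae and L. casei, with both species and L. paracasei as negative controls and L. rhamnosus as the positive. Support for this tendency comes from a single laboratory, so move a colony into the tally only when an independent assay agrees. Take amplifiable negatives through L. casei and L. paracasei assays, then housekeeping gene sequencing.

If k colonies are confirmed, calculate:

L. rhamnosus CFU per sachet = total CFU per sachet × (17 + k)/60.

Confirming all seven would raise the share from 28% to 40% and erase the apparent shortfall. Sixty picks also leave a 95% sampling margin of roughly twelve percentage points, so identify more colonies before reformulating over any small remaining gap.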